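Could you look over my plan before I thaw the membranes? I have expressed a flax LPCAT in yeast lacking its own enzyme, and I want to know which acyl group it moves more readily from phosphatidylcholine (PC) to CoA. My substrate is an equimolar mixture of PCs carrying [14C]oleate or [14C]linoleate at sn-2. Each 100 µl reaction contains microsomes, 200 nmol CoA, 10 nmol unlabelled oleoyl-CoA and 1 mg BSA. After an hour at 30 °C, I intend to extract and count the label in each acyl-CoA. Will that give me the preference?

Yes, counting the acyl-CoAs will answer your question. That readout misleads when a product is destroyed during the incubation, as happens with ricinoleoyl-CoA, which yeast thioesterases cleave quickly and BSA barely protects. Transfer then has to be measured as acyl-CoA plus free acid. Your groups are oleate and linoleate, and these ordinary unsaturated C18 esters remain recoverable with the amount of BSA you are using.

Go ahead as follows.

1. Run your reactions alongside empty-vector microsomes.
2. Stop them with acetic acid and chloroform/methanol. Keep the denatured BSA with the aqueous phase, because it carries most of the acyl-CoA.
3. Wash that material three times with chloroform to remove leftover labelled PC.
4. Saponify, acidify and extract the fatty acids. Methylate them, resolve oleate from linoleate on silver nitrate plates, and count each.
5. Calculate transfer = (acyl-CoA dpm − empty-vector dpm) / specific radioactivity for each group.

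Since the substrates were equimolar, the ratio of the two values is the preference you want to report.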